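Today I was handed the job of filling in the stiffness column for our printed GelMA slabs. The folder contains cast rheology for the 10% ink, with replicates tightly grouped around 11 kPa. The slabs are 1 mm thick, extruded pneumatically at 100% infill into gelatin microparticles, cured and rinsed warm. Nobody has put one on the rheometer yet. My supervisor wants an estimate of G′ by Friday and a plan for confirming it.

My instinct is to trim the cast number for dilution and porosity, landing near 4 kPa. But that assumes nearly solid gel, and infill only tells me the nozzle's route. Bath particles probably get mixed in and melt out, so the slabs could be over tenfold softer.

I will divide by 15–20 and write "roughly 0.6 kPa, possibly lower, order of magnitude only." That factor is not established across inks and baths, so I need our own.

I will punch 8 mm discs from rinsed slabs and same-ink castings, then run both between sandpaper-faced plates at 37 °C, 1% strain and 0.1 rad/s. Those tidy cast replicates understate print variability, so I want three separate print runs with pressures noted.

I will also weigh samples after a day in our medium at 37 °C and divide by their freeze-dried masses. About twice the cast swelling would fit a severe loss. I must not square that and conclude that the loss is merely fourfold. The rheometer's number will replace my estimate.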